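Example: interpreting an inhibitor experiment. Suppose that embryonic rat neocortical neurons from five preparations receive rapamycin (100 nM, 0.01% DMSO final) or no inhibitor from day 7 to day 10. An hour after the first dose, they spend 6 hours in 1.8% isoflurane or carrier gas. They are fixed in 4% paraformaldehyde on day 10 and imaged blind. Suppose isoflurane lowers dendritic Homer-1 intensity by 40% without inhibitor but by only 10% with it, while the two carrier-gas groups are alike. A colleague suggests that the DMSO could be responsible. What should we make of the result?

I notice that the untreated cultures apparently received no DMSO, so drug and solvent are formally confounded. DMSO can perturb membranes, scavenge radicals and alter neuronal excitability, but 0.01% is only about 1.4 mM, a tenth of the commonly tolerated 0.1%. The matching carrier-gas groups also argue against three days of solvent changing Homer-1 abundance or staining.

That leaves an effect appearing only under isoflurane, which those groups cannot exclude. Could DMSO soak up the anaesthetic? One part in ten thousand barely changes the medium's solvent properties, and the gas replenishes whatever dissolves. Could it protect the neurons directly? It would have to abolish three quarters of the loss, which is a lot to ask of a trace solvent competing with abundant cellular radical scavengers. Rapamycin at 100 nM, by contrast, strongly inhibits mTORC1. Gas handling and fixation are shared between groups and offer no obvious route to selective rescue.

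I also wonder what else rapamycin does. Three days of exposure can inhibit mTORC2 and restrain dendritic growth. The unchanged baseline argues against a general intensity shift or a floor effect, although I would avoid assigning the protection specifically to mTORC1.

I would read this as rapamycin substantially reducing the isoflurane-induced loss of dendritic Homer-1, from 40% to 10%, which supports a role for mTOR signalling. DMSO is a very unlikely explanation. Matching the vehicle next time is easy, but the interpretation need not wait for it.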